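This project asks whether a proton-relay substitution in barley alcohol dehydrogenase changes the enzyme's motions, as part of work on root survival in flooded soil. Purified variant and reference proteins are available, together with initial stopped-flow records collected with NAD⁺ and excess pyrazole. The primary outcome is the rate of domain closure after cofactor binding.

We will compare chemically distinct traps before assigning any rate to closure. Excess pyrazole cannot accelerate deprotonation within its complex, which this substitution may make limiting. Both proteins will therefore also be examined by tryptophan fluorescence with trifluoroethanol and caprate, once binding is confirmed, across cofactor and trap concentrations.

Assuming closure precedes trapping, acceptable models must share closure constants across traps. Slowing unique to one ligand will be attributed to its chemistry. Global fitting of the fastest trap's traces will provide the primary estimate, reported as model-dependent because trapping may remain partly limiting.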